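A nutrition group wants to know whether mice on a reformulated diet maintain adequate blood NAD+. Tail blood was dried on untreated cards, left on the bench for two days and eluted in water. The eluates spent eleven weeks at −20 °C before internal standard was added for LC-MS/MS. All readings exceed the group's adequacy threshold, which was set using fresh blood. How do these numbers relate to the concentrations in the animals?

Nothing inactivated the blood enzymes before those eleven weeks in water. To see why that matters, follow a true concentration C through the process.

The card retains a fraction r, leaving C × r. Extraction recovers a fraction e, leaving C × r × e. Stopping here would suggest that every reading is a lower bound.

However, eluate storage contributes a factor F, probably because enzymes make NAD+ from related compounds. The measurement is thus M ≈ C × r × e × F, which exceeds C whenever F > 1/(r × e). If half survives the first two stages, any F above two gives an overestimate. F can approach three and varies widely, so M cannot establish adequacy.

The remedy is to hold F near one. Resample onto guanidinium-coated cards, refrigerate, elute promptly with labelled standard, and bring extracts to 67% acetonitrile before freezing.

These magnitudes rest on limited human evidence. For mice, check cards and extracts separately, requiring 100 × stored/initial to lie within 85–115%, and confirm against immediately extracted blood.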